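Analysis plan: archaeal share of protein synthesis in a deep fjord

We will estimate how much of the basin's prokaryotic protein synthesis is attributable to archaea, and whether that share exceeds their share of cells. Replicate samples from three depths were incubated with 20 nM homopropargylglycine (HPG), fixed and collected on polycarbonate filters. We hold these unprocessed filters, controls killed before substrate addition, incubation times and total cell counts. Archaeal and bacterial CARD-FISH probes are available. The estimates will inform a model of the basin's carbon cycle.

The shares depend on detecting faint cells. Every missed cell contributes zero, so the dimmer group would be undervalued. We will therefore fix the following preparation before calculating anything.

1. Wedges and killed controls will be clicked unembedded, because the customary initial agarose coat roughly doubles background. We will use picolyl azide, since the standard reagent detects only around half as many weakly active cells.
2. Each reaction will contain 300 µl of fresh copper mixture with 5–10 µM Alexa Fluor 488 picolyl azide and run for 30 minutes at room temperature without light. Three washes in about 20 ml of ultrapure water and 10 minutes at 37 °C will follow.
3. Only then will wedges be embedded in 0.1% low-melting agarose, permeabilised and hybridised, using a separate colour for the probe.
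4. Wedges will be dried face down on slides thinly coated with 3% gelatine and peeled off, lowering background about threefold. We will compare recovery with initial counts and examine the membranes, allowing that fragments may inflate totals by 10–20%.
5. At least 800 DAPI cells per replicate will be imaged at a single exposure, initially near two seconds and checked for saturation. Positives must coincide with DAPI and exceed a threshold leaving under 2% of killed cells positive.
6. Each positive cell's activity will be calculated as mean grey value × signal area / incubation hours.
7. The archaeal share will be the summed activity of archaeal cells divided by that of all cells in the same fields. We will compare it with the archaeal fraction of DAPI cells and report variation among replicates at each depth.

The expected gains rest on few replicates, and the full combination with CARD-FISH is unvalidated. A pilot will compare cell numbers and HPG signal with and without hybridisation. Unexpectedly low counts will prompt checks of background and reagents before interpretation. Shares will enter the model as relative HPG incorporation, because fluorescence alone gives no carbon production rate.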